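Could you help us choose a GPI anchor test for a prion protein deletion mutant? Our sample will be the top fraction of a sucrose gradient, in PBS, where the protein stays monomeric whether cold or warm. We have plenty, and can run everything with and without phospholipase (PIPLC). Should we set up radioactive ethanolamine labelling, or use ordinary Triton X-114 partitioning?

The usual objection is that transmembrane proteins enter detergent too, but your paired enzyme reactions will tell the two apart.

More interesting is that you would detect a mutant through one small feature, which must be exposed to count. Packing can conceal such features: an antibody against the edge of alpha-synuclein's aggregate core can make nerve terminals look empty, possibly because its site is covered. Similarly, aggregated prion mutants stay partly aqueous and look unanchored, probably because their lipid is buried. They need 3 M guanidine first, and its removal before digestion.

Burial requires an aggregate, however, and your fraction remains monomeric at both assay temperatures. Use ordinary partitioning. Separate at 37°C, dilute the detergent phase, and incubate it with or without PIPLC. Separate again and blot equal proportions, taking enzyme-dependent loss from the detergent phase as evidence of an anchor.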